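What connects today's two readings? In one, cells given the actin-branching inhibitor CK-666 go on making branches when serum is present, possibly because serum disarms the drug. Whatever those branches support seems not to need them.

In the other, software meant to flatten the variation in a speaker's vowel feedback lets much through, probably from processing errors. Continued self-correction then seems not to need hearing. Both mistake less for none.

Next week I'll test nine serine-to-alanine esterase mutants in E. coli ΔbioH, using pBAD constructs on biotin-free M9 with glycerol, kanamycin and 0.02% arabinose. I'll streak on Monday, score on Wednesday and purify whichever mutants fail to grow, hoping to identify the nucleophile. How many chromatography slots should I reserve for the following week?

My shortlist also equates impaired with absent, when a remnant can sustain an undemanding process. The mutation is my inhibitor, and growth is the behaviour that carries on. With expression up about 50-fold and only a few hundred biotin molecules needed per cell, even the nucleophile mutant may grow. I could have nothing to purify.

I'll base the bookings on plates with 0.2% glycerol, 0.1 U/mL avidin and no arabinose, after checking that the wild type complements there and the vector doesn't. Two slots will do provisionally, for the wild type and one candidate, to be compared at 3 to 100 nM. Any mutant failing uninduced earns a slot, including one that arabinose rescues.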